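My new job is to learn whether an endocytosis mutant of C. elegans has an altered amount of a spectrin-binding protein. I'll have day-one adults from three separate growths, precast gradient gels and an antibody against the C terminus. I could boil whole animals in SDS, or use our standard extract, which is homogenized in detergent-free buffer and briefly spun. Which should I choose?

The second route sorts the sample by what sinks before I measure anything, and I want to make a claim about the whole animal. When recovery depends on physical state, and the groups may differ in that state, the group that loses most in handling seems to have started with least.

I remember this from root microbiology. Clumping Bacillus strains build thick biofilms that come away during rinsing, so counts from washed roots underrate them against strains that stay dispersed.

For me, the dislodged biofilm would be protein riding on membranes and cytoskeleton into the pellet. More of it there in the mutant would look like depletion, and less would look like accumulation. I can't predict which, and I could spend months studying degradation when the protein had only moved.

Whole animals, then. Without detergent, even a 1,000 rpm spin is a fractionation, capable of producing an apparent twofold loss between genotypes. I'll boil about 100 adults in 60 µl of SDS lysis and sample buffer and load about 25 worms' worth. Alongside, I'll make the standard extract, save some input, and resuspend the pellet to the supernatant's volume. Equal volumes of each will tell me whether the protein has shifted, and the uncleared lanes whether its amount has changed.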